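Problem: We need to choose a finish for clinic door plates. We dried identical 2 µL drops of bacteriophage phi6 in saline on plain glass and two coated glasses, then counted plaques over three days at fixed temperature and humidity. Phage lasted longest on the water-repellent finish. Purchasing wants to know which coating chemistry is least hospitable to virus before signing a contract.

Solution: Hold the recommendation until you have matched infectious units per wetted area. Beaded drops leave denser deposits, which stay infectious longer, so your ranking may reflect spreading alone. Photograph each footprint beside a scale and calculate density as concentration × volume / wetted area. Repeat with the same dose and volume over equal marked areas, checking that the liquid neither retracts nor escapes. Include a tenfold lower density to gauge its effect. Differences remaining at matched density suggest other material effects. Your original ranking still describes natural splashes of this suspension.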